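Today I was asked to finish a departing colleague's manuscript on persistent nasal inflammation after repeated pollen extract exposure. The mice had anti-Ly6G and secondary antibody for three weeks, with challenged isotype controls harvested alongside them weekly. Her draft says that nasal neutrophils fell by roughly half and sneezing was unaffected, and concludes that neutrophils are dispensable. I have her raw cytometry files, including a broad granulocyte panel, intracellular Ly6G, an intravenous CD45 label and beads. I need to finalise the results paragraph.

I cannot keep that conclusion until I know which cells make up the missing half. With prolonged treatment, nasal Siglec-F+ neutrophils can stay suppressed while Siglec-F− neutrophils respond unreliably. If the two started equally abundant, halving both would give the same total as eliminating one and sparing the other. Those experiments would test different things.

I will reopen the files and take live, single, intravenous-label-negative CD11b+ leukocytes, identifying neutrophils by intracellular Ly6G to get around surface masking. After removing any Siglec-F or CD11c exclusion, I will draw the Siglec-F boundary from the fluorescence-minus-one tube.

Most importantly, her single number must become six, covering two subsets at three harvests. For each, I need 100 × (1 − mean count with treatment / mean count in concurrent controls) and a confidence interval. Counts, frequencies and totals go alongside.

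I should not presume the answer, since the evidence is limited and other groups' experience varies. If our Siglec-F− cells did persist, I will write that their role in sneezing remains open, and specify how far and for how long the Siglec-F+ cells fell.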